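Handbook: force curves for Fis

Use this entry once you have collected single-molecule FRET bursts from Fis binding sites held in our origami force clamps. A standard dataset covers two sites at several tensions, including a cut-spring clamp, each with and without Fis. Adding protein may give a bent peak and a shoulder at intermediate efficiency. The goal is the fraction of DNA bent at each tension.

1. Measure each labelled site with Fis but without origami, under matched conditions. Protein-free clamps cannot expose background that needs both components.
2. Treat the shoulder as background only if these duplexes lack it and it persists across sites and tensions, including zero. Otherwise investigate it, since it may be real.
3. Fit confirmed background with one fixed-area Gaussian, sized from clearly resolved normalised histograms, because a floating area can steal real signal.
4. Report A_bent/(A_bent + A_unbent), because including the shoulder would flatten the force curve.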